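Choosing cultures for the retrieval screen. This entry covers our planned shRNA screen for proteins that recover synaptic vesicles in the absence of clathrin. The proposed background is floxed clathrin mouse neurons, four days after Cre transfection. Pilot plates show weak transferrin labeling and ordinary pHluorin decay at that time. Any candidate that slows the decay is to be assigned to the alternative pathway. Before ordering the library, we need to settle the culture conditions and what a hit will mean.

Establish how retrieval varies with residual clathrin before ordering anything. Retrieval can look normal with roughly a quarter of the protein left, when transferrin uptake is mostly gone, yet collapse near an eighth. Our pilot cells may still be using clathrin. Hits could then be its ordinary partners, which we would wrongly assign to a new pathway.

1. **Carry the deletion to at least about 90% protein loss.** Collect plates daily from around 70% loss, because a few more percentage points can change the outcome.
2. **Quantify clathrin at every collection.** Divide background-subtracted staining in transfected cells by that in untransfected neighbors. Define the screening condition by this ratio, since cultures deplete at different speeds.
3. **Assay transferrin and pHluorin on matching days.** Scale traces as (F − baseline)/(peak − baseline), so that smaller responses are not mistaken for slower ones. Record the initial decay in percent per second, because time constants are unreliable when little decay occurs.
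4. **Graph both assays against residual clathrin.** This shows whether the proposed background sits just above the point where retrieval fails. Warm imaging or stronger trains cannot be trusted to remove the requirement.
5. **Verify any collapse.** Wild-type clathrin should rescue it, other endocytic proteins should be unchanged, and bath acid should quench the remaining fluorescence. These checks address off-target effects and slow reacidification, although indirect effects of prolonged depletion remain possible.
6. **Decide what the screen can find.** If retrieval collapses, redesign it, since hits at partial depletion would only be modifiers of retrieval with reduced clathrin. If retrieval persists, screen at the deepest verified depletion and state that level with every hit.

Labs disagree about this requirement, and the fractions above come from one preparation. Check them in our cultures before committing plates.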